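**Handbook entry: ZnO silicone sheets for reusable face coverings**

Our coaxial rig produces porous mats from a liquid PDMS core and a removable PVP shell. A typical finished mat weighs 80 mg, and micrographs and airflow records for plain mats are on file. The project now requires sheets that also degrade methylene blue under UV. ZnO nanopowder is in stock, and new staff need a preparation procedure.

1. **Keep ZnO out of the shell solution.** It can turn normal-looking fibers into a nearly airtight film after curing and washing, while mostly rinsing away itself.
2. **Collect on mesh at 100 °C and cure there for 24 hours.** This fixes the network before particles arrive. Make several extra mats as controls, because airflow varies between mats.
3. **Wash in ethanol three times.** This strips the PVP and exposes the silicone.
4. **Immerse the supported mat in ZnO in isopropanol at 0.1–0.35 mg/mL.** Supply 4–14% of the mat's mass, since a large excess clumps. Volume equals mass divided by concentration, so 8 mg at 0.25 mg/mL requires 32 mL.
5. **Apply 365 nm light at 5 mW/cm² for two hours, then rinse and dry.** The exposure anchors the particles.
6. **Check fusion and airflow before activity.** Closed films also degrade dye. Aim for about 80–180 L/(m²·s) at 100 Pa.
7. **Adopt the lowest adequately active loading, judged against an irradiated blank.** Higher loadings can make airflow erratic.
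8. **Test particle capture separately.** Alcohol drains the electrostatic charge that aids filtration.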